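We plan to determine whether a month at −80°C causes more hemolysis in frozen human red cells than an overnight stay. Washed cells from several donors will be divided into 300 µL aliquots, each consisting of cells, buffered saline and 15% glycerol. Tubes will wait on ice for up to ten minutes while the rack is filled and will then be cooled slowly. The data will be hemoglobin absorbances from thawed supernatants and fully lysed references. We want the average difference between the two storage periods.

The usual handling on ice will be retained. Incubation before slow freezing matters when red cells in 15% glycerol also receive 110 mM β-PMP-Glc, an ice recrystallization inhibitor that needs 5–10 minutes at room temperature to protect them. These aliquots contain no such additive. With glycerol alone, chilling small samples briefly or freezing them straight away has little effect on survival, so the order in which the rack is filled needs no correction.

1. Prepare one suspension per donor and dispense replicate tubes, assigning them at random to overnight or month-long storage. Keep an unfrozen portion to record starting hemolysis.

2. Collect the tubes on ice and place both storage groups from each donor in the same cooling run.

3. Nucleate at −5°C, hold for five minutes, cool at 1°C/min to −40°C and transfer to −80°C.

4. On the assigned day, thaw at 37°C, using the same procedure for both groups.

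5. Mix each tube and fully lyse a portion as its total hemoglobin reference. Centrifuge another portion, equally diluted without further lysis, and collect the supernatant. Read both with the same hemoglobin assay.

6. Subtract the blanks and calculate percent hemolysis as 100 × supernatant absorbance / reference absorbance. Losses of around two thirds are ordinary in this medium and will not be grounds for rejecting a run.

7. Average the replicates for each donor and storage period. Subtract the overnight value from the one-month value, so that each donor contributes one difference.

8. Report the mean difference with a paired 95% confidence interval. If the interval lies wholly above zero, conclude that the longer storage adds hemolysis. If it spans zero, report that no increase was detected, and give its upper end as the largest increase reasonably compatible with the data.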